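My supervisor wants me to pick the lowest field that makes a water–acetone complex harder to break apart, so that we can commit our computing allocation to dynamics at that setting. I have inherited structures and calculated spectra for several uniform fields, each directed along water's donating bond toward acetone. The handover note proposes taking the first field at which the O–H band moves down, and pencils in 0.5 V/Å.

The proposed 0.5 V/Å lies just where a donor stretch can red-shift while binding stalls or slightly weakens. I could spend the allocation on a complex that is no more stable.

I will optimize water and acetone separately in each field, dipoles aligned, and calculate D(F) = E_water(F) + E_acetone(F) − E_complex(F). Then I will choose the first field where D clearly exceeds D(0). The red shift should offer qualitative support at higher fields, whereas the contact length may barely respond. Few dimers have been characterized this way, so our own energies must set the onset.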